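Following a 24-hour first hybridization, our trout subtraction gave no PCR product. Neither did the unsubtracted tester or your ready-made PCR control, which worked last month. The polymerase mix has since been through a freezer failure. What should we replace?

Replace the polymerase mix. The ready-made control needs neither your ligation nor your hybridization, so its failure points to the PCR, and the freezer failure makes the enzyme the main suspect.

1. Run that control with a fresh hot-start mix and its supplied buffer, alongside the old enzyme.
2. If both fail, replace the dNTPs, then the primers and control template, especially if they shared that freezer, and check the cycler program.
3. Once the control works, repeat both trout samples, including the initial 75 °C, 5-minute adapter fill-in. Use an antibody-blocked enzyme, because chemically blocked ones are inactive at that step.

Keep your hybridized cDNA, which may be fine. Repeat the hybridizations only if the subtracted sample alone stays blank, since a 24-hour first step can leave too few single strands to pair in the second. In that case, shorten the first to 8 hours, or raise polyethylene glycol from 5% to 15% for the second to restart annealing.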